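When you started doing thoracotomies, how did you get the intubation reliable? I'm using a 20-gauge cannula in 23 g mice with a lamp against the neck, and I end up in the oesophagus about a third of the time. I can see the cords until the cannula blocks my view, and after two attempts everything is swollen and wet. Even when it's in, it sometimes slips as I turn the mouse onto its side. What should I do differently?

Try a 22-gauge cannula over a soft guidewire. A 20-gauge can fit a 23 g mouse, but it hides the cords, whereas a fine guide lets you watch it pass between them.

1. Get the depth right. Wait for loss of the pedal reflex, since light mice swallow and close their cords.
2. Suspend the mouse by its incisors on a board at 45 to 60 degrees, dim the room and lift the tongue base with a small spatula.
3. Pass the blunt guide a few millimetres through the cords as they open, aiming ventrally because the oesophagus lies behind. Slide the cannula over without force and remove the guide immediately.
4. Confirm placement by fogging on a cold mirror and symmetrical chest movement on the ventilator. One-sided movement usually means you are too deep.
5. Stop after two attempts of about fifteen seconds, giving oxygen and gently swabbing between them. If the larynx is swollen, postpone surgery and monitor recovery, with humane killing if breathing remains laboured.
6. Tie the hub to the incisor loop, leave slack in the tubing and turn head and body together. Recheck ventilation before cutting.

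Practise on fresh cadavers first, opening the neck to check the tip and mark the correct depth. If the view remains poor, use an illuminated optical fibre as your guide.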